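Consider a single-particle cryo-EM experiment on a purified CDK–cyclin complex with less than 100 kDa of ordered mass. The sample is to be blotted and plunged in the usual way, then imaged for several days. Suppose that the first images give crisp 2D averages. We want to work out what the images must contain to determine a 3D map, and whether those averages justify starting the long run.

Each image is a projection, supplying one central plane of the particle's Fourier transform. A map needs planes that fill Fourier space. Repeating one view sharpens its average but leaves the gaps, and such complexes can show extreme orientation bias. Coverage must therefore be measured, so first refine 500 or more movies in 3D and inspect angular distributions and directional Fourier shell correlation. If views are missing, compare grids with and without 200 µM of the published 21-residue cryo-peptide, whose own benefit is unproven. Collect at length only where coverage is adequate.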